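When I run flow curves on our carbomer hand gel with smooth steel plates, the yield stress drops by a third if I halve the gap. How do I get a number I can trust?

That gap dependence points to wall slip, which is common with carbomer on smooth steel. Switch to crosshatched plates, or stick waterproof sandpaper of about 240 grit to both faces and rezero. A vane in a roughened cup also works if you have plenty of gel.

Start at a 1 mm gap with a solvent trap containing matching alcohol and water, since hand gel dries quickly. Preshear at 10 s⁻¹ for 30 seconds, rest for two minutes, then step from 100 down to 0.01 s⁻¹, letting each point settle. Apply the parallel plate stress correction and fit the Herschel-Bulkley model.

Run three fresh loadings each at 1 and 2 mm. If the yield stresses agree within about 10%, you can trust the value. If the narrower gap still reads low, go rougher.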